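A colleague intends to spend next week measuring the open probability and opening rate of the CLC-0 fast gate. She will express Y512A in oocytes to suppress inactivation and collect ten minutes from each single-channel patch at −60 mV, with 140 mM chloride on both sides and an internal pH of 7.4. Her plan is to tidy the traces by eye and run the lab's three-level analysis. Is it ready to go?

The construct and the tidying both need changing. Y512A continues to close both pores frequently under these conditions. She will spot the long gaps, but the shorter extra closures merge with the tail of the roughly 10 ms fast closures, and counting them can pull both estimates down. Slow gating is their likely source, although an extra closed state within each pore remains possible.

She should inject C212S if available, since it has essentially no closures beyond 100 ms here. Briefer slow closures could still hide in it, so either mutant needs a fixed rule. After idealizing at 100 Hz, she should discard every zero-current event exceeding 50 ms, along with its time. The remaining times with zero, one and two pores open give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). The opening rate per pore is 1/(2τ₀), where τ₀ is the fast zero-current time constant, which she should confirm is near 10 ms.

This threshold is practical, without being a proven optimum. I would approve the revised plan, provided she reports the fraction of time excluded and Po across 40 to 100 ms cutoffs.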